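A biochemist who recovers little protein naturally assumes that little was made. Yet insect cells secrete the enzyme ACE2 perfectly well. During days in culture it loses the tag used to capture it, probably by trimming the tag off itself. In general, material that remains free to change reports its history in the vessel as well as its starting state.

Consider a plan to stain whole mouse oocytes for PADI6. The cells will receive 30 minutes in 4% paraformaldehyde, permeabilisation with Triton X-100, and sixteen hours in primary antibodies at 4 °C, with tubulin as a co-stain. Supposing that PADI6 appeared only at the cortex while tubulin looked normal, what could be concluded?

Here too, a long interval precedes the measurement, and anything left unsecured has time to alter. The sixteen hours match the days of culture, and the empty interior matches the poor yield: both suggest that protein was never there. The process differs, since PADI6 probably shifts position after incomplete fixation. Cortical residence would therefore be unproven, and tubulin, which is much less affected, cannot vouch for it.

Prolonged incubation of paraformaldehyde-fixed oocytes can produce a false ring of lattice proteins, even when the time is spent in buffer before staining. Not every laboratory finds this, so divide a batch. Stain half immediately, for one hour at room temperature in each antibody, and the rest identically after a night in buffer. If the cortex gains relative to the interior with waiting, trust the immediate stain. Confirm any remaining enrichment in sections.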